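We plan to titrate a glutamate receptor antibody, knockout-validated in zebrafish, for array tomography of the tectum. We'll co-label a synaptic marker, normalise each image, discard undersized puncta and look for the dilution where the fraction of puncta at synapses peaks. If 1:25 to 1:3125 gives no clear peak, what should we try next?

**Best answer:** Failure to recognise the fish protein is the usual fear, but your validation covers that.

Look instead at your yardstick, which is exposed to the very thing you vary. Such references can hide real changes. Plant biologists meet this when the reducing agent meant to set a peroxide sensor's minimum oxidises it in some leaves, probably by provoking peroxide production, so oxidation is understated.

Your yardstick is total puncta. In mouse cortex these dwindle along with synaptic puncta, leaving the fraction nearly level over a hundredfold dilution while detected synapses drop two- to eightfold. I suspect the same in fish, and you might wrongly decide that any dilution will do.

Before staining more, plot both counts per cubic micrometre against dilution, using one cutoff. If my suspicion holds, both should fall. Pick a dilution that preserves synapse density, and save the fraction for comparing rival antibodies.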